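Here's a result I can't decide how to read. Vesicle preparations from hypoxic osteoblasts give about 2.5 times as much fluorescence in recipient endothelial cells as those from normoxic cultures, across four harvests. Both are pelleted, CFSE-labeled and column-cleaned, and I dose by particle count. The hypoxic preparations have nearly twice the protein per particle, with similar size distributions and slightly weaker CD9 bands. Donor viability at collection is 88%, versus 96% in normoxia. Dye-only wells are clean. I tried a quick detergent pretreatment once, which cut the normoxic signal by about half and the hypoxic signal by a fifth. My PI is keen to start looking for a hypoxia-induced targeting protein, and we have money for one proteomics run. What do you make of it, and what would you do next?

My best bet is that the extra signal comes from labeled non-vesicle protein, so I'd hold the proteomics. CFSE labels protein, and your hypoxic preparations have more protein per particle, weaker CD9 and more dying donors. Dye-only wells can't detect that contamination.

The detergent result fits, but is weak evidence. Setting normoxic signal to 1, detergent removes 0.5, and a fifth of the hypoxic 2.5 is also 0.5. The whole excess therefore looks detergent-resistant, although that rests on one experiment. A quick treatment may leave vesicles intact, and both they and aggregates can take up CFSE and pass the column.

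- First, measure fluorescence per particle in both inputs. If hypoxic material is about 2.5 times brighter, you needn't invoke better uptake.
- Repeat the detergent test on three harvests, with a detergent-only control. Even 1% Triton X-100 may fall short if brief, so pilot longer treatments and more detergent per particle before cleanup. Compare treated and untreated eluates by particle count and fluorescence. If signal persists, use electron microscopy: bilayers mean incomplete lysis, while particles without them suggest aggregates.
- Separate both preparations on an iodixanol gradient, then compare uptake of the CD9-positive and denser fractions, normalized to input fluorescence. Size exclusion is quicker but can leave large aggregates with the vesicles.
- Shorten or soften the hypoxia to match viability, and add a 10,000 × g clearing spin if you don't already use one.

If purified hypoxic vesicles keep their advantage, spend the run on those, with at least three paired harvests. If the advantage follows the dense fractions or disappears, tell your PI that a targeting screen would mostly catalogue co-isolated protein.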